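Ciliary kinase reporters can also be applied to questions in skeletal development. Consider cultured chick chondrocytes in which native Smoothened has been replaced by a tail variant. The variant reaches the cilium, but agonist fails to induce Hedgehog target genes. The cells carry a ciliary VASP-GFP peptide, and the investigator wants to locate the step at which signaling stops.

Concluding that ciliary PKA has escaped inhibition could put the defect at the wrong step. In mouse fibroblasts, SMO W622A/R632A/R633A fails to drive transcription yet still lowers reporter phosphorylation. It is A635S, intended to change the pseudosubstrate into a substrate, that weakens suppression.

Measure background-corrected ciliary phospho-VASP/GFP and target mRNA independently, alongside null, wild-type and A635S-equivalent controls. Interpret each separately, remembering that a low ratio does not prove normal PKA binding. Laboratories disagree on these patterns, and chondrocytes may differ, so verify the controls in this material.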